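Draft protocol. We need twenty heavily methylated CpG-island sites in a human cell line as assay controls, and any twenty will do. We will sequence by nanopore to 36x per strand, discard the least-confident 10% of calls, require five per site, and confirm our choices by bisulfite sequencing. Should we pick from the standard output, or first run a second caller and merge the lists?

Comments. Candidates are eliminated by score before anyone inspects them, which can remove one class wholesale. Brain imaging suffers this when an intensity mask throws away real but darkened cortex. Here, about 10% of island sites may disappear, apparently mostly unmethylated ones.

That matters when the answer requires a complete or representative list. This job accepts any twenty methylated sites, and thousands should remain. Missing sites cannot invalidate the ones chosen, so a second caller adds nothing useful.

1. Run the standard pipeline.
2. Pick twenty well-covered, heavily methylated island sites.
3. Confirm them by bisulfite sequencing as planned.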